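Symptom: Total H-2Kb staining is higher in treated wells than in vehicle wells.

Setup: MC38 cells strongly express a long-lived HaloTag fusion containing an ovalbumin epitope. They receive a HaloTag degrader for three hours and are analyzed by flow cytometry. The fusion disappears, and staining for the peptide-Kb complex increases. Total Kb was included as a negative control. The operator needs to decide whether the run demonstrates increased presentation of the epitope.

Such data can arise when protein accumulated over many hours is broken into peptides all at once. Empty class I molecules leave the endoplasmic reticulum poorly and are unstable. If peptides are scarce, a burst of a strong binder adds surface complexes, so total Kb need not stay flat.

Action: Keep the run, and add better controls. Treat parental cells and cells expressing untagged antigen with degrader and vehicle. Stain for total H-2Db as well, using allotype-specific antibodies, and sample from 30 minutes to a day.

- If only Kb rises, and only with degradable antigen, increased peptide supply is supported.
- If parental cells respond, the drug has an antigen-independent effect.
- If both allotypes rise only in expressing cells, consider other epitopes or consequences of losing the target.

Subtract stained parental background from the complex signal, then calculate the degrader-dependent percentage as 100 × (1 − vehicle/treated). Report Kb separately, because dividing by it would cancel part of the response. Peptide limitation is inferred from limited evidence, so these controls must establish the pattern in your cells.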